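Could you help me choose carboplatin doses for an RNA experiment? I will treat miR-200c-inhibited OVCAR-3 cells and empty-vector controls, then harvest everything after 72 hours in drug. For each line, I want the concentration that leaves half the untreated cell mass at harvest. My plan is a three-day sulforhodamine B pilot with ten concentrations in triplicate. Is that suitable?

Yes, your pilot fits the job. Exposure length becomes a problem when someone takes overlapping 72-hour curves to mean that carboplatin sensitivity is unchanged. With miR-200c inhibited, OVCAR-3 cells show resistance at 120 hours that is not apparent at 72. You, however, are harvesting at 72 hours and want the dose that halves cell mass at that moment. A five-day IC50 would give you a dose for a different experiment.

Match the pilot to the RNA cultures in medium, cells per unit area and time between seeding and treatment. Spread the ten concentrations from little effect to nearly complete inhibition, and include untreated wells for both lines along with cell-free blanks.

Fix at 72 hours, stain, subtract the blanks and divide each reading by the untreated mean for the same line. Fit each curve and read off the concentration giving 50% of the untreated signal. Repeat with independent cultures. Expect similar values for the two lines, and use those 72-hour concentrations to treat your RNA cultures.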